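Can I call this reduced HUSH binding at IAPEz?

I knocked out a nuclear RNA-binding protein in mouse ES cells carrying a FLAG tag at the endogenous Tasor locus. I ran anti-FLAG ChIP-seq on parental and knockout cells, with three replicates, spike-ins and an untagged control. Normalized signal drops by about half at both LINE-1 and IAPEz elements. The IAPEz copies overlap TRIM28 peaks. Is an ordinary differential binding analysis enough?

Best answer: A ChIP signal adds up every chromatin-bound form of the protein you pull down. That causes trouble with MPP8, which also binds independently of HUSH at TRIM28-occupied LTR elements and can rise there while HUSH falls.

Your pull-down, however, is of TASOR, the defining subunit, and you measured it in both genotypes. The TRIM28 overlap therefore creates no such ambiguity. Go ahead with your usual differential analysis, calculate spike-in-normalized log2(knockout/parental) for each family, and report the decrease as reduced HUSH occupancy at both LINE-1 and IAPEz.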